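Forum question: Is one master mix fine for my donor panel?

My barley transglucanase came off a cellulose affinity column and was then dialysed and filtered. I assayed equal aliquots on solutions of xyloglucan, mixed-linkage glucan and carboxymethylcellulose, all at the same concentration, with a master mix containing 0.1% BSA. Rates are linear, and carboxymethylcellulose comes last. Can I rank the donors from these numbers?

**Best answer:** Keep your master mix and rank the donors as measured. Subtract the blanks, divide each rate by the xyloglucan rate, and give the conditions and replicate spread.

Using only 0.1% BSA becomes a concern when a reaction contains insoluble cellulose, whose fibres probably hold enzyme and depress that rate. That calls for testing percent-level BSA and measuring retention. Your three donors are all solutions, and the column played no part in the assays, so there are no fibres to skew the comparison.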